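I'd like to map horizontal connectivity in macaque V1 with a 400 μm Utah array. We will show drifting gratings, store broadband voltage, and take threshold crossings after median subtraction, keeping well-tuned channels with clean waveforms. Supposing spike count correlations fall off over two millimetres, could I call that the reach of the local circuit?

You would be inferring a connection from how often nearby sensors respond together. Nearby sensors also share interference, which can trigger them jointly and often weakens with separation. Here, local background voltage could produce your falling curve, and you would report its electrical spread as the reach of a circuit.

Even at 400 μm, background that survives median subtraction can cause coincident crossings and inflate correlations, despite clean waveforms and good tuning. How often it does so is poorly documented, so plot coincidences within ±0.5 ms against distance. Chance is about 3% at 30 spikes/s.

Then whiten the voltages across channels before thresholding. Use an initial ZCA pass to mark events above 3σ, estimate the covariance again without them, and whiten the original traces with that. Start detection at −6σ. Interpret the curve's length scale only once excess coincidences have largely gone, with most rates and waveforms preserved.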